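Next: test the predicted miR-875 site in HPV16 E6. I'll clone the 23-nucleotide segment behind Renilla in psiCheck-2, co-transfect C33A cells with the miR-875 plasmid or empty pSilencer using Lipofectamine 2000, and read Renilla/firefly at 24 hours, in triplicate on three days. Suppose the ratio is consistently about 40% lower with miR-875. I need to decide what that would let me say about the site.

I could say that miR-875 represses a reporter carrying the E6 segment, supporting the prediction that it is a functional target site.

A 40% fall is a credible size for one site with an overexpressed miRNA, and agreement across three days makes chance unlikely. Firefly on the same plasmid corrects for transfection and cell number, while C33A cells have no HPV transcripts to compete for the miRNA. An effect elsewhere on the reporter is possible, though less likely than action at the predicted match. Before claiming direct pairing, I'll check that a seed mutation abolishes repression. Regulation of native E6 is a separate claim to test in HPV16-positive cells.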